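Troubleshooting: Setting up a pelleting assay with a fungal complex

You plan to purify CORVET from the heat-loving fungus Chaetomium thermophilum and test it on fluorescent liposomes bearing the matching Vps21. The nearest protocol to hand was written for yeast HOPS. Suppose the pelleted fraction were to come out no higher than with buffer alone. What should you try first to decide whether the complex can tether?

First action: Change the membrane before repurifying. Active budding yeast CORVET can appear inert on low-PI3P HOPS liposomes. The same is worth suspecting in Chaetomium, although the remedy is established only for the yeast complex.

Recipe: Combine 10 mol% PI3P with dilinoleoyl PC, PE, PS and PA at 37.6, 18, 4.4 and 2 mol% respectively. Add 18 mol% soy PI, 8 mol% ergosterol, and 1 mol% each of dipalmitoyl CDP-diacylglycerol and fluorescent PE. Use the whole mixture, as PI3P alone does not rescue yeast CORVET on palmitoyl-oleoyl or bare PC/PE membranes.

Cause: The mechanism is unresolved even in yeast. The complex may recognise PI3P along with loose lipid packing, or it may simply need a strongly negative, loosely packed surface. Improvement with extra PI3P would not distinguish these ideas, and both lead to the same recipe.

Next step: Retest against buffer-only and Vps21-free controls. If signal stays flat, inspect the lipids, Rab loading and complex integrity. If it clearly exceeds both, adopt these liposomes.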